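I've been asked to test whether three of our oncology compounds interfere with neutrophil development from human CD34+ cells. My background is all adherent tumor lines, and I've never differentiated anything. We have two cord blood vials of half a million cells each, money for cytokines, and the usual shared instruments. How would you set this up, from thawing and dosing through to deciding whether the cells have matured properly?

Pilot the differentiation with one vial, saving the other for dosing.

1. Thaw quickly, dilute dropwise, and spin at 300 g for 10 minutes.
2. Expand for seven days in StemSpan with SCF and FLT3L (50 ng/mL each) and IL-3 (10 ng/mL), keeping 0.1 to 0.8 million cells/mL. Freeze spares.
3. Give SCF plus G-CSF (50 ng/mL each) until day 10, then G-CSF alone until days 17 to 21, feeding every two to three days.
4. Dose from day 7 (earlier for progenitor toxicity), using four concentrations spanning clinical exposure, in triplicate, replenished at feeds. Include matched DMSO (0.1% maximum) and palbociclib as a suppression control.
5. On days 10, 14 and harvest, measure viable counts and CD15, CD11b and CD16. Confirm maturity by segmented nuclei and PMA-stimulated DHR oxidation.

Fewer but mature cells suggest toxicity or cytostasis, while accumulating immature cells suggest a block. Confirm hits in another donor.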